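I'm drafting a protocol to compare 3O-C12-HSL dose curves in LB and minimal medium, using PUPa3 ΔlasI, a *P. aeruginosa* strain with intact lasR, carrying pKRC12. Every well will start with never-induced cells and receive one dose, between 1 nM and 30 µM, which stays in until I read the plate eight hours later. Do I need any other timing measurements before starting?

No, your schedule is fine. This reporter's GFP(ASV) fluorescence takes hours to subside in PUPa3, which matters when you withdraw signal or stimulate cells again. Labs see differing behavior, so those designs need a locally measured reset time. Your cells start uninduced and keep their single dose, leaving no earlier response to clear. Their chromosomal lasR also covers the receptor requirement. Include solvent controls and blanks for each medium, read fluorescence and OD at eight hours, confirm each plateau, and fit the two curves as planned.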